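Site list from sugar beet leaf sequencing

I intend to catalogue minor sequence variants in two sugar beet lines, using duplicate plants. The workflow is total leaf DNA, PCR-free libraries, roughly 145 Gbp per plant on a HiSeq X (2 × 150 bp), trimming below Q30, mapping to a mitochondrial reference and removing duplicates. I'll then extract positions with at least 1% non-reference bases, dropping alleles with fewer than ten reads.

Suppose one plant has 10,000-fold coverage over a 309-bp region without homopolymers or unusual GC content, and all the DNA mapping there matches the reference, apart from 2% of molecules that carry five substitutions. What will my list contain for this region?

Follow one of the variant molecules. It is extracted, sheared, ligated and read, with no library PCR to favour it or its neighbours. Its reads typically carry two or three mismatches in 150 bases, which ordinary mapping tolerates. Trimming and duplicate removal should treat it much like the reference molecules. You would have to lose half the variant reads selectively to fall below 1%, which is unlikely.

Could sequencing errors imitate it or add sites? At Q30, you expect roughly ten wrong calls or fewer per position at this depth, split among three bases. Reaching 1% takes about 100, while each real substitution supplies about 200. In this unremarkable sequence, errors should not add positions, and the real substitutions will occur together on reads.

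What the molecule loses during extraction is any record of which compartment it came from. With a genome of roughly 750 Mb, 145 Gbp gives around 200-fold nuclear coverage before filtering. A single homozygous nuclear insertion of mitochondrial DNA would therefore contribute just about your 2%. That leaves the list unchanged, but matters for what you call its entries.

Your list should contain the five substituted positions, each at about 2% with roughly 200 supporting reads, and nothing else from this region. They are real sequence variants in total leaf DNA. Before calling them mitochondrial heteroplasmy, compare the haplotype with the nuclear assembly and look for read pairs extending into nuclear flanks.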